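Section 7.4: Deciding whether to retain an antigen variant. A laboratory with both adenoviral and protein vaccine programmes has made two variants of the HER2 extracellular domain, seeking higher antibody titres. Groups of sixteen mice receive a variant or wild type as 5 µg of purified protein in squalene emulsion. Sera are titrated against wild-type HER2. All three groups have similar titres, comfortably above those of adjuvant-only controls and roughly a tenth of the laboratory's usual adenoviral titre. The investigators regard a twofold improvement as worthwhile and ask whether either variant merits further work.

Before interpreting a tie, establish how the antigen was delivered. Potent adenoviral vectors can obscure differences between related antigens, even over a range of doses. One proposed reason is that every transduced cell makes abundant antigen, however few such cells there are. Variants that tie under those conditions should be compared in a weaker format before they are rejected.

Here the animals received a modest dose of adjuvanted protein. No vector was producing antigen, titres had room to move in either direction, and antibodies are the outcome of interest. The standard analysis therefore applies, with no additional platform.

First, verify the inputs. Protein concentration and purity should be comparable, the schedules should match, and each endpoint titre should fall within the serum dilution series.

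Second, convert the titres to log10 values, treating each mouse as one observation. Calculate the group means and the pooled standard deviation, s.

Third, subtract the wild-type mean from each variant mean to obtain d. With n mice per group, the confidence interval is d ± c × s × √(2/n). For two comparisons with a shared control at this sample size, Dunnett's two-sided 95% critical value, c, is about 2.3.

Fourth, take antilogarithms to express the estimate and its limits as fold changes. For illustration, if s were 0.25, the margin would be about 0.20 log units, and an observed ratio of 1.0 would have limits of roughly 0.6 and 1.6.

Finally, compare each upper limit with the improvement chosen in advance. A limit below two justifies dropping that variant. An interval spanning both one and two is inconclusive and calls for more precision in the same assay. Plan such a repeat with n ≈ 16(s/log10 2)², allowing extra mice for the two comparisons.

If both variants fall short of the threshold, the laboratory should close them out and continue with wild-type protein.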